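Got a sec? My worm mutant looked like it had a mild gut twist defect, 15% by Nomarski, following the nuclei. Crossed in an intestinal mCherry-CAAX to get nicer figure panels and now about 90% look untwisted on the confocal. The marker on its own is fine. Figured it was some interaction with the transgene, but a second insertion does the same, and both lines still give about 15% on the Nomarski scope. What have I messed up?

Probably nothing. The 90% is likely the real figure. Nuclei can sit dorsal and ventral while their cells remain left and right, so Nomarski can make a strong twist defect look mild. Two insertions that both still give 15% make a transgene interaction unlikely.

To check, score about 20 mutant embryos both ways at about 395 to 440 minutes of development, with marker-only controls alongside. Call the nuclei on the Nomarski scope, then take the same slide straight to the confocal for one stack each. Reslice into cross sections through rings II to IV, since projections can hide rotation. Call a ring rotated only if both borders between its cells have moved the same way off the midlines, leaving one cell dorsal and one ventral. Shifted nuclei inside unshifted borders would settle it, and you should then rescore blind using membranes, reporting nuclear position separately. Rings can also turn backwards, so follow a few from before rotation to check direction.

If the calls agree, look at timing next. A mutant that rotates late will look untwisted in an early snapshot but fine when followed, so image again 30 to 60 minutes later, movement permitting.

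Otherwise, the mutant may be sensitive to your confocal conditions. Measure the temperature at both stages, use identical pads to match compression, and keep the laser off until the endpoint. If rotation returns, restore the old conditions one at a time.

Should it stay ambiguous, fix plate-grown embryos and stain for mCherry and AJM-1, with DAPI, to see borders and nuclei without any imaging stress.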